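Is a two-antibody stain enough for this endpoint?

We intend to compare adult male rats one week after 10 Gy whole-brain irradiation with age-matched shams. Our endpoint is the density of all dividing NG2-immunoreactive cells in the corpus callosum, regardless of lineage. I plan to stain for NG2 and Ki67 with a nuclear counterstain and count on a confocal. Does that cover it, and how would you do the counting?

Yes, that covers it. Extra care is needed when NG2+/Ki67+ cells are reported as oligodendrocyte precursors. Dividing microglia can label for NG2 in adult male rats, usually remain branched, and become more abundant after this dose. Someone measuring precursors would therefore check the Iba1+ share in both groups and, if it mattered, try excluding those cells.

Your endpoint takes in every lineage. A dividing microglial cell that labels for NG2 meets your definition, and removing it would make your count too low. The ordinary procedure is the right one:

1. Define the boundaries of the corpus callosum in advance, and choose evenly spaced sections from a random start in each brain.

2. Stain irradiated and sham sections in the same batches. Include single-stain controls for bleed-through and omit the primaries on spare sections to assess background.

3. Code the slides so that the person counting cannot tell the groups apart.

4. Collect stacks at systematically sampled positions, keeping the acquisition settings fixed. Steps of 0.5 µm will let you follow each cell body through the section.

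5. Count a cell when NG2 labeling outlines a cell body containing a Ki67+ nucleus. Use an unbiased counting frame and count each nucleus once, whatever the shape of the cell.

6. For each rat, divide the total count by the volume sampled to obtain cells per cubic millimeter.

7. Divide the irradiated mean by the sham mean and give a confidence interval, treating the animal as the unit of analysis.

Go ahead with your two antibodies, and label the result "dividing NG2-immunoreactive cells" in both the figures and the text.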